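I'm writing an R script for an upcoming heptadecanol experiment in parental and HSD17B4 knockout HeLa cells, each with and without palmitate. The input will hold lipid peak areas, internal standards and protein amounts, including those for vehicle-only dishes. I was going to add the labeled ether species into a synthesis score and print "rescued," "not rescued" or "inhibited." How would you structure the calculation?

Drop the sum, which blurs different responses. Palmitate nearly normalizes the knockout's labeled ether PE without altering its labeled ether PC. In parental cells, it reduces PC substantially and PE slightly.

For PE(O-39:7) and PC(O-37:4) individually, compute area / class standard area / protein, then subtract the same quantity for vehicle-only dishes. Contrast palmitate-treated knockout with unsupplemented knockout and both parental groups.

Never let PC alone trigger "not rescued" or "inhibited." Output one panel per class, and have the script print "ether PE rescue" when recovery is limited to PE.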